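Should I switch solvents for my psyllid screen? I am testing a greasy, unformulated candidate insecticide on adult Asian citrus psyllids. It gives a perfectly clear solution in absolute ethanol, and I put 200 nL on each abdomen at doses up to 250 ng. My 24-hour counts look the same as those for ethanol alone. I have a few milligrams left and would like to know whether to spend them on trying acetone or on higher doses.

A fully dissolved lipophilic compound can look inactive by contact because too little enters the insect. Before changing solvent or dose, put 0.01% (v/v) Tween-80 in every dose and control. Dilute a 1% ethanolic stock hundredfold in ethanol, and use that for all your solutions. This nonionic surfactant probably aids spreading and uptake on wax, and omitting it can understate potency tenfold or more. Evidence covers few compounds, so run matched doses with and without it, each against its own control. Killing only with surfactant means your formulation was limiting.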